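**Handout: making an effect detectable**

A twelve-hour fast in a donor rat can abolish a hormone response later measured in its cultured visceral fat. Angiotensin II no longer lowers lipoprotein lipase RNA, probably because fasting depletes a protein that passes on the signal. However carefully an assay is standardised, a specimen's earlier circumstances may leave it unable to show the effect sought.

**Exercise**

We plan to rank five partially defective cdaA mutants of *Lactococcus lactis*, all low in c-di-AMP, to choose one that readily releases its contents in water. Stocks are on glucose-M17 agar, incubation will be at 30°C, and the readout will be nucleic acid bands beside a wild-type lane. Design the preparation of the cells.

**Solution**

The bacteria's last culture stands where the rat's feeding stood, and water replaces the hormone. If that culture leaves them resistant, every candidate may resemble wild type, and a useful strain will be discarded. Which media do this has to be learned from the bacteria themselves: glucose-M17, heart infusion and salted broth can obscure lysis, whereas unsalted glucose-yeast extract (GY) lets it show.

Raise starters in glucose-M17, then dilute all six strains 1:100 into GY, made with 13.3 g each of glucose and yeast extract and 10 mL of 0.1 M K2HPO4 per liter. At OD600 about 0.5, wash equal samples, suspend in water and spin within a minute. Rank the unsalted cultures roughly by band strength. Use pregrowth with 0.05–0.2 M NaCl only to check that the leading candidate can be rescued.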